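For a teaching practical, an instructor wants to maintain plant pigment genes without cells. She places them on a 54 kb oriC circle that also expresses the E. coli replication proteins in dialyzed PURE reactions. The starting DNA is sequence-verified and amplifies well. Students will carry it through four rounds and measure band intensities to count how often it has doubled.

**1. What threatens the pigment genes, and must the class use droplets?**

Circles that lose DNA copy faster while using proteins made by intact ones, so simple repeated transfer can enrich them. However, they must first form, probably through breakage and religation. Limiting that step can preserve a short bulk series without droplets.

**2. What should the students do?**

They should use 8% (w/v) dextran 200,000 inside and outside the dialysis membrane throughout. Each round starts at 50 pM and runs for nine hours at 37°C. After letting intermediates finish, they measure full-length supercoiled DNA, divide by the input, and dilute by that ratio. Each round contributes log2 of the ratio, so a 32-fold gain would count as five doublings.

**3. How will they know it worked?**

Yields should hold steady without smaller bands building up. Because evidence is narrow and this cargo is untested, they should also run all four rounds without dextran. Final sequencing checks the pigment genes and the origin for changes that a gel cannot reveal.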